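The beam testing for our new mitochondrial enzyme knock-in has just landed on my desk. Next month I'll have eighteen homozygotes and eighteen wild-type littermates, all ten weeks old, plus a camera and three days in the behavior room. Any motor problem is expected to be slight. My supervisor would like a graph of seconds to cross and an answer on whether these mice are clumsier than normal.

A slight problem is just what that graph could miss. At least one mildly affected line often crawls across at about walking speed, so I need to know whether mine actually walk.

I'll train for two days, then film three runs apiece at 12, 10, 8 and 6 mm. Someone else can code the files. I'm fixing my rules now: belly dragging or side clasping is a crawl, and a fall, jump or rescue is a failure. Each mouse passes a diameter by walking at least two runs, and I'll compare pass rates with Fisher's exact test at 0.0125.

I still want times and hindlimb slips. Other labs' results vary, with some crawlers slower too and some deficits showing only on the narrowest beam. So I'll plot time by genotype and by style for each size. That won't tell me why a mouse crawls. I'd suspect coordination, but would check weight, wire hanging and ladder gait before claiming it.

If the homozygotes walk less often with ordinary times, walking success goes in the first graph.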